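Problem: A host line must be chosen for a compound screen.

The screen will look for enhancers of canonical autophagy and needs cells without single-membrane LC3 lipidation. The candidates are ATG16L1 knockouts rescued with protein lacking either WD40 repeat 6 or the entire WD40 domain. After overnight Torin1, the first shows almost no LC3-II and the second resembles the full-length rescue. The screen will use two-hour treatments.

Action: Build a K490A line, which should impair single-membrane lipidation while sparing Torin1-induced lipidation.

Reason: Removing one repeat breaks the propeller and does more harm than removing the domain. Lipidation essentially stops, and FIP200 binding can disappear although its site remains. Bafilomycin cannot recover LC3-II that was never made. The whole-domain deletion is the more misleading candidate, because it can catch up overnight yet respond hours late. A two-hour screen could then miss real hits.

Validation: Compare stable, expression-matched K490A, whole-domain deletion and full-length lines with knockout and parental cells. Sample at 0, 1, 3, 6, 12 and 24 hours of Torin1. Flux equals loading-normalized LC3-II with bafilomycin minus that without. Basal turnover may also be suppressed, so label with azidohomoalanine for 18 hours, chase for two, and compare retained label directly among untreated lines 12 hours later. Choose a host that tracks full-length cells both early and at rest.

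Limits: The evidence is narrow, and some laboratories find whole-domain removal nearly harmless. Let your own time course decide.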